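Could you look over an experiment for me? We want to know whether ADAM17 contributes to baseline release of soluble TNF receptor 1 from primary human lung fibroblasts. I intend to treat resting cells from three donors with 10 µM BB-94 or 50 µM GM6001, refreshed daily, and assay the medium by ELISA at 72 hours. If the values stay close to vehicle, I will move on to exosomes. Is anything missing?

Add ADAM17 knockdown before you move on. In unstimulated primary human vascular smooth muscle cells, that very drug schedule has little effect on soluble FAS, although depleting ADAM17 reduces it. Whether this extends to your receptor and cells is unsettled, but it is worth checking if your inhibition is weak.

Give separate cultures a non-targeting lentiviral shRNA or one of two independent ADAM17 shRNAs, using magnetic assistance and one infectious unit per cell. Allow 48 hours of growth, 48 hours in 1.2 µg/ml puromycin (confirm that this kills your untransduced fibroblasts), and 48 hours of recovery. Verify depletion on a western blot. Collect medium 72 hours later and express the ELISA result per cell. Stay with the medium, as reduced release need not show up as extra receptor in lysates.

Run replicates beside control cultures given 10 µM BB-94 or vehicle, with identical solvent, feeding and timing. Assay another established ADAM17 substrate in those samples, and trust a negative only where that substrate falls.

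A clearly larger drop with both shRNAs than with BB-94 means that the screen understates ADAM17 dependence. A drop with both approaches also keeps ADAM17 in play. A response to drug alone suggests other metalloproteinases, while no response to either is your cue to explore other routes.

Why can the approaches disagree? For FAS, the reason is unresolved. Drug activity in those cultures is unconfirmed, so real cleavage may be escaping inhibition. Alternatively, the drugs may work while the ELISA largely detects spliced or vesicle-borne FAS that knockdown lowers indirectly. Your comparison will not settle the cause, and knockdown is not proven to be the better test in general.

Neither explanation changes your next step, though the uncertainty limits what you can claim. If only knockdown works, retain ADAM17, and test splice forms, vesicles and rescue before calling it cleavage.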